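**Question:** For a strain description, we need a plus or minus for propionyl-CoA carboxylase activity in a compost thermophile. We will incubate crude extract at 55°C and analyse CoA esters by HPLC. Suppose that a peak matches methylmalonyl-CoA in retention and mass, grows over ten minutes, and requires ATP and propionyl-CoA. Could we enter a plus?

**Best answer:** A fragile product left in an active mixture tends to be undercounted, because some is destroyed while more is made. In hot crude extracts, methylmalonyl-CoA can hydrolyze so fast that none accumulates, even without further metabolism. Someone facing an empty trace should therefore look first for the free acid, as [¹³C]methylmalonate from [¹³C]bicarbonate.

For that loss to mislead, though, the conclusion must rest on the peak's absence or its size. Yours would rest on its presence. Hydrolysis may well remove some product, but it cannot create a growing, substrate-dependent thioester peak.

With that result, enter the plus and cite the HPLC assay as your evidence.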